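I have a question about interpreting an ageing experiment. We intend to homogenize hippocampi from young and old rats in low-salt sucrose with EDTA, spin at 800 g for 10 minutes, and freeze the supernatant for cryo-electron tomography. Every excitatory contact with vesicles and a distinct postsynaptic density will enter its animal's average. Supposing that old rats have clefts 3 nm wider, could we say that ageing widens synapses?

Best answer: Each average will combine objects that came through preparation in different states. Whenever the state affects the measurement, two groups can differ simply by containing different proportions, with no change in any one kind of object.

Your supernatant will contain terminals attached to sealed postsynaptic compartments, and others attached to open membrane patches. If old tissue tears more readily into patches, its mean will rise, and you could report fragility during homogenization as wider synapses in the living animal.

Open-patch clefts can measure around 40 nm, some 30% more than the intact 31 nm, while sealed ones remain near 32 nm. A distinct density gives no assurance about spacing. The figures are provisional, and the suggested reason, unequal survival of adhesion molecules, is untested. Still, they put the pooled mean at roughly 32 + 8f nm, where f is the open fraction. Moving from 30% to 70% open would produce your entire effect.

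Trace each postsynaptic membrane through the tomogram and score it as sealed, open or uncertain before taking widths. Report the proportions and class means for every animal. Then compare ages within the sealed class, and confirm that this class agrees with intact synapses before attributing a remaining difference to native spacing.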